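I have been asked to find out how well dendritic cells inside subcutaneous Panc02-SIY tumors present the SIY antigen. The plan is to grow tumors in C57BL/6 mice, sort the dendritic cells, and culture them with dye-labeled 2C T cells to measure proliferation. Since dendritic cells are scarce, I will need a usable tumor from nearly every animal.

My first concern is take, because CD8 cells restrain new antigenic grafts. If our stock establishes reliably, I'll leave the mice alone. Otherwise, I'll inject 200 µg of validated depleting anti-CD8 intraperitoneally, once, on the day I implant 2.5–5 million cells. In at least one antigen-tagged pancreatic line, this gives tumors in all recipients, with abundant CD8 infiltration by roughly week three.

I'll pilot it against isotype, recording take and counting blood CD8 cells around day 3 and weekly afterward. I need better take, a clear drop, and a return to near control counts before harvest.

Even then, my dendritic cells will come from tumors that missed their initial CD8 response. Early interruptions can matter: in some models they prevent cures by radiation plus anti-CTLA4, though that hasn't been established for treatment three weeks after anti-CD8. Any immunotherapy follow-up will therefore need undepleted mice treated at matching tumor size, with CD103 staining of SIY-specific CD8 cells in both groups.

If the pilot passes, I'll sort at about day 21. If it fails, I'll postpone sorting and revisit the antibody, dose and interval.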